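Living things need more than fuel, and a hidden shortage can pass for inability. Stretch an isolated mouse muscle in buffer containing glucose and amino acids, and its protein synthesis shows no detectable rise. In complete culture medium it does rise, possibly because more nutrients are supplied.

Worm larvae can also stall with food around them. Modestly diluting a diet of heat-killed bacteria can halt their development, although live bacteria can be diluted much further. Heat probably removes something that growth requires.

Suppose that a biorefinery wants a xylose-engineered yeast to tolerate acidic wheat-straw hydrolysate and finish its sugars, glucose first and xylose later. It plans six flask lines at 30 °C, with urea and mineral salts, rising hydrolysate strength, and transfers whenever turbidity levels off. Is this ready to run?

Those salts could be as marginal as the muscle's bath or the worms' ration. If growth ends before xylose use begins, evolution has little reason to improve it. In pulp-mill liquor, this regime can yield hardy yeast that leave xylose behind, whereas some lines raised on yeast extract later consume it even with cheap supplements.

For straw, that is only a suspicion, so first compare plateau density and residual xylose with and without 10 g/L yeast extract. If only enriched cultures finish the sugar, enrich most lines. Restart each passage at an optical density (OD600) of 0.1 or less, and pick the eventual winners by xylose consumption back in the cheap medium.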